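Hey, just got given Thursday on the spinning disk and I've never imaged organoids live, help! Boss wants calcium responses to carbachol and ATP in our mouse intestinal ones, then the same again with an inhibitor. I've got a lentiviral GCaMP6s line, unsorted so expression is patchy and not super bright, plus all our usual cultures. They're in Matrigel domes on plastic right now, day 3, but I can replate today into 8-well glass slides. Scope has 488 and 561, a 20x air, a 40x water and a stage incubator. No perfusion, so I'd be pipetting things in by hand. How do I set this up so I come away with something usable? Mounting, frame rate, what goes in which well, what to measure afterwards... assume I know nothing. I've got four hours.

Use the GCaMP line, as patchy expression makes single cells easier to measure. Today, release organoids gently in cold medium and replate intact, 20 to 30 per well in 15 µl of Matrigel spread thinly on the glass. Make two slides.

On Thursday, use 200 µl phenol red-free medium per well, at 37°C with CO2. Take the 20x and image one plane with 488, 2x2 binning, 200 ms exposure and low power, once per second. Dim resting cells are normal.

Record one minute, gently add 50 µl of warm 5x agonist without touching the slide, and record four more. Aim for 100 µM final of either agonist.

Per slide, use two wells each for carbachol and ATP, one for each with inhibitor, one for buffer alone and one for practice. Swap the replication on slide two. Preincubate inhibitor for 30 minutes, with matching solvent elsewhere. Allow 45 minutes for setup and ten per well.

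Start with ATP in the practice well. If nothing happens, add 5 µM ionomycin to check the sensor. If organoids jump, pipette more slowly against the wall.

In Fiji, outline cells, subtract background and divide the change by baseline (ΔF/F). Report peak and percentage responding per organoid, treating the day as one biological replicate.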